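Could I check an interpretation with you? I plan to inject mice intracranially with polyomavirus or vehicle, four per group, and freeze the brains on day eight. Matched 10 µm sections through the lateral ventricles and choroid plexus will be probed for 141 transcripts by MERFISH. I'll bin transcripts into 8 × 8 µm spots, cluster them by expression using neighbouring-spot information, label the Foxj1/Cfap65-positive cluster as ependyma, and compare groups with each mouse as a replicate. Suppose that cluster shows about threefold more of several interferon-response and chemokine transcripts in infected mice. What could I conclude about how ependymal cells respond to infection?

You could conclude that infection raises these transcripts at the ventricular lining, provided the increase holds across mice, but you couldn't yet assign each one to ependymal cells.

My question is what else sits in that cluster. The ependyma is about one cell thick, so 8 µm spots in a 10 µm section will include neighbouring cells, and spatial clustering tends to pull adjacent spots in. Foxj1 and Cfap65 show that ependyma is present without showing that it is alone.

Would that cancel between groups? Probably not, because by day eight only the infected mice should have recruited leukocytes and strongly activated glia there. As a rough illustration, if 10% of the material came from cells expressing a chemokine at twenty times the ependymal baseline, you'd see nearly threefold with no ependymal change.

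A real ependymal interferon response is likely, but the chemokines could be substantially myeloid or astrocytic. I'd segment individual cells, exclude those with immune, glial or choroid plexus markers, and check that the increase persists within Foxj1-positive cells.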